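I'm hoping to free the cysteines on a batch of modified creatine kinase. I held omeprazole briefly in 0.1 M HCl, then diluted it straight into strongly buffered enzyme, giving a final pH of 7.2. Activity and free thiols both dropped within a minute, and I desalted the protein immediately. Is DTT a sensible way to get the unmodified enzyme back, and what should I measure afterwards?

The HCl step is what matters, because it activated the omeprazole before it reached your enzyme. Adducts that withstand reduction are a concern when the drug is applied at neutral pH with no such activation. Yours should have formed conventional disulfides, even though the final mixture was at pH 7.2.

DTT is therefore the right choice. Treat with 5 mM for 15 minutes, desalt again, and remeasure protein concentration, activity and free thiols beside a vehicle control. Recovery of activity and thiols together supports ordinary disulfide reduction.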